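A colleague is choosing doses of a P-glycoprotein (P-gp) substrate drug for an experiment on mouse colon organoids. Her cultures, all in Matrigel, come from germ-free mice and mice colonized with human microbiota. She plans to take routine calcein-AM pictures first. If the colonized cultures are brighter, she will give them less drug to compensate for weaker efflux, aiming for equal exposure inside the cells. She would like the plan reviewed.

The dose adjustment rests on something these pictures cannot show. Colonized colon organoids do look brighter, but colon tissue from colonized mice contains more P-gp. Calcein brightness reflects loading and esterase hydrolysis as well as export, and the usual apical-in organoid exports into its own lumen, within the picture. Her correction could therefore run in the wrong direction. Raising the dose on the strength of tissue expression would be unjustified too. She should log the result as a brightness difference, regard relative P-gp activity as unknown, and drop the calcein-based adjustment.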